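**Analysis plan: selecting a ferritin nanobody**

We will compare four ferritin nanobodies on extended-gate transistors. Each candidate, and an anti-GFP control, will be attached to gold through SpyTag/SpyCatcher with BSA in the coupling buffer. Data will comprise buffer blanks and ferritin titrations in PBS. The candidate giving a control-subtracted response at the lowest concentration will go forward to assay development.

The anti-GFP control can rise in potential after protein contact despite BSA, so subtraction could credit weak candidates with binding. Blanks cannot reveal this.

Because lysozyme conditioning is unproven with ferritin nanobodies, we will first compare fresh, overnight-PBS and overnight-lysozyme controls from one batch after repeated blanks, then after ferritin and rinsing. We will adopt the simplest preparation that keeps controls within blank variation and sensors responsive. If that comparison is impractical, all gates will spend the night at 4 °C in 10 nM lysozyme in 1× PBS. We will inspect unsubtracted responses, then rank candidates.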